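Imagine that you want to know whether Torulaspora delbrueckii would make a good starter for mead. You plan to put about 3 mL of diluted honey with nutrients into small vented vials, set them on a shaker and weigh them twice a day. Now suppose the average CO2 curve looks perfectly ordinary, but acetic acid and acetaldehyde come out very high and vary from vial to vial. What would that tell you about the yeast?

Try a larger fill, both still and shaken, before you blame the organism. We know that Saccharomyces cerevisiae in white grape must, shaken at 3 mL in needle-vented 10 mL vials, makes far more of both compounds than you find in wine. Its mean CO2 curves look normal all the while, so your ordinary curve is no reassurance. In that system, replicates agree best at 5 mL left still. Results do vary from lab to lab, and with another species in honey, this is a risk you have to test.

So set up eighteen 10 mL vials at one temperature: six still at 5 mL, six shaken at 5 mL and six shaken at 3 mL. Compare the mean concentrations with each other and with sound mead. Then compare standard deviations as well as coefficients of variation, since a shifted mean alone can change the latter.

If the excess appears only in the small shaken fill, abandon that format. If the still vials are also clearly tighter on both measures, judge your yeast in those.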